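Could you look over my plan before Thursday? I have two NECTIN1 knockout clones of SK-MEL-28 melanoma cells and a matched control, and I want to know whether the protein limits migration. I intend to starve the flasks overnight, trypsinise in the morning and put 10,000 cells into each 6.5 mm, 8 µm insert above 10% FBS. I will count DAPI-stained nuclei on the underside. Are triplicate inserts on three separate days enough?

Thursday's experiment could tell you that NECTIN1 does nothing even if it restrains these cells, however many replicates you run. Thinly seeded controls fresh from trypsin have no junctions and can cross as readily as knockouts. Your replication is a reasonable start, but change the density and the timing.

On Wednesday evening, wash the cells into medium lacking serum, insulin and IGF1. Seed 40,000 per insert in 200 µL, with 600 µL of the same medium below. Let them starve there for 12 hours, so that touching neighbours can join up.

On Thursday, fix spare inserts to count overnight crossing and stain for α-catenin. Move the remainder gently into wells with 10% FBS, leaving the top serum-free. Fix at about 6 hours, or 10–24 if crossing is slow, and divide each clone's count by that day's control.

Lines differ, so check that your controls are healthy and have stained borders before trusting a ratio near one. If the borders are weak, pilot other densities and a 24-hour starvation on the insert.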